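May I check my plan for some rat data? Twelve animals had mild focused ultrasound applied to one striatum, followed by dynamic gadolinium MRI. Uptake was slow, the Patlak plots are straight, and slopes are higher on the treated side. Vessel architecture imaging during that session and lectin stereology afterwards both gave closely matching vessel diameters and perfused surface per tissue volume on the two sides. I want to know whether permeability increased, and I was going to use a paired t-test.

Your paired test is suitable. Slope comparisons become ambiguous when regions may differ in vessel surface, because the slope approximates permeability times that surface. White matter lesions are a typical case, and there one reports plasma volume and contrasts with and without it as a covariate. Even then, fewer, wider vessels can make adjustment obscure a real increase. Labs also disagree about plasma volume in lesions and rims, so it needs checking in each dataset.

You, however, have measured perfused surface separately, and it matches between the sides, as does diameter. A difference in slope can therefore be read as a difference in permeability. Adding a noisy plasma volume covariate to stand in for surface would gain you nothing.

Take one slope per striatum from its averaged curve, and subtract untreated from treated within each rat. Check those differences for outliers and marked skew, then run `t.test(treated, untreated, paired = TRUE)`. Give the mean difference and its 95% confidence interval, with the surface measurements alongside so that readers can see why your interpretation holds.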